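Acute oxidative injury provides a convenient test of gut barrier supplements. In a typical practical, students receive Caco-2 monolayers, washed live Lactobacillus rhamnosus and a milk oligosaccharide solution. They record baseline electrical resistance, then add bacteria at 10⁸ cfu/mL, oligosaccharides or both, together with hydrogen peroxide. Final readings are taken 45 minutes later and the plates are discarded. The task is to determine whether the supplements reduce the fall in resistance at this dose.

The choice of inoculum depends on how long the bacteria remain in the well. In overnight assays, lactobacilli supplied with oligosaccharides can multiply by several orders of magnitude. Joint protection may then be greatest near 10⁵ cfu/mL and absent above 10⁷, so the inoculum must be titrated downward under challenge.

This exposure lasts 45 minutes, which allows about one doubling at most. The density added is approximately the density tested, and a small inoculum would simply remain small. The conventional dose is therefore reasonable, and the practical proceeds as written.

Prepare replicate inserts for each treatment, for peroxide alone and for untreated medium. Keep the temperature constant, because resistance varies with it. Subtract the resistance of a blank insert from every reading, then divide each final value by its own baseline. A treatment protects if this ratio exceeds that of peroxide alone by more than experimental variation explains.

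The conclusion applies to this dose and exposure. Finding the best dose for a short assay would require its own concentration series.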